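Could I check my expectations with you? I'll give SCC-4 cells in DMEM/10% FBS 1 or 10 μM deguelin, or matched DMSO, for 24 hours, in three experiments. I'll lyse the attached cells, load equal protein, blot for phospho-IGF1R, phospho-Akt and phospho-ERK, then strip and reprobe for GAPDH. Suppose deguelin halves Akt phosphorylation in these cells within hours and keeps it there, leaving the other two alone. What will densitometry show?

You should see phospho-Akt, normalised to GAPDH, at about half the DMSO value at both doses, with phospho-IGF1R and phospho-ERK staying close to control.

The timing works because the fall happens within hours and persists, so a 24-hour harvest will catch it. The serum keeps these pathways active, which should give you a measurable baseline to fall from. And if the effect is a halving at both concentrations, there won't be a dose step between them.

I do wonder about toxicity, since deguelin inhibits mitochondrial complex I and a day at 10 μM could leave you with fewer cells. Would that distort the bands? The lysate would have to be dominated by dying cells. But you're collecting the attached ones, so most dead cells leave with the medium, and loading equal protein corrects for the smaller yield. General collapse would also tend to pull down all three phosphoproteins, whereas what you're supposing is an early, selective fall in Akt phosphorylation. So some cell loss wouldn't change the expected ratios.

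GAPDH should look even across the lanes, and at about 36 kDa it runs well below Akt at about 60 kDa. With exposures in the linear range, divide each band by its GAPDH signal and then by that experiment's DMSO value. Across the three experiments, expect roughly 0.5 for phospho-Akt and 1.0 for the other two, give or take ordinary blot scatter.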